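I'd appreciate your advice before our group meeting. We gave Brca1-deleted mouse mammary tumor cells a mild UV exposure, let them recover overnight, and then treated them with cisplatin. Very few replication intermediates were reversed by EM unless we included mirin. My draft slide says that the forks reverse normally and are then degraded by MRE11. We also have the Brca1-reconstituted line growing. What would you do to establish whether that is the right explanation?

Change the slide to "reversal frequency is mirin-sensitive" for now. UV pretreatment can promote repriming, and mirin also reduces detectable gaps behind forks, possibly encouraging reversal, though that is unproven. Rescue could therefore occur even if few forks originally reversed.

First, measure nascent-tract shortening on fibers under identical treatments, using cisplatin alone as your positive control. Second, count reversed forks without mirin in cisplatin-treated reconstituted cells, with and without UV.

Mirin-sensitive shortening in UV-pretreated deleted cells supports degradation. Intact tracts, together with reduced reversal in the protected line, favor suppressed formation.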